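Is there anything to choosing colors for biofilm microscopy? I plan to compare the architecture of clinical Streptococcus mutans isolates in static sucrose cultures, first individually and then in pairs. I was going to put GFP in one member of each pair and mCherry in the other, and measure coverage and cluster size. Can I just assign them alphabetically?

Make the assignment final only after each labeled strain has matched its unlabeled parent. The same isolate can grow as a confluent lawn with a GFP construct and as aggregates with an mCherry construct. Arbitrary colors could create a difference between isolates or hide a real one. This does not affect every isolate, and mCherry itself is only one possible cause.

Set up parent and derivative together in three independent cultures each, using separate wells of antibiotic-free biofilm medium. Add the derivative under selection if your experiment uses it. Verify that it still glows, then photograph five or more sites per sample by brightfield or a common stain.

Keep derivatives that fall within replicate variation of their parents. For one that consistently differs, test the opposite reporter, without presuming GFP is harmless. If neither works, test a new transformant, vector or marker.

Pair passing strains 1:1, holding total inoculum constant, and compare each with itself grown alone. Labels might behave differently in mixtures, so whenever you have four passing strains, run both color arrangements.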